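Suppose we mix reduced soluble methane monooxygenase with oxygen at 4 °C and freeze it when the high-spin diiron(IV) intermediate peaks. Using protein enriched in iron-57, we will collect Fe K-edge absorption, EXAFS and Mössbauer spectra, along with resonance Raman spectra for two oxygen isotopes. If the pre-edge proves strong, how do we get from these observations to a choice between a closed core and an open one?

The strong pre-edge reports on the surroundings of individual irons, whereas the question concerns how the two are joined.

Start with the transition. Excitation from 1s to 3d is dipole forbidden at a centrosymmetric site, and therefore weak. Removing inversion symmetry permits 3d–4p mixing, which adds intensity. A large area thus implies that at least one iron is far from centrosymmetric.

An open core with a terminal oxo meets that condition, but so does an asymmetric closed core with a terminal hydroxide. Its calculated area is about four times that of a symmetric core with terminal water, within the open range. That factor comes from a single high-spin model, which other data exclude for this enzyme. Area alone could not exclude it.

It follows that we must build symmetric closed, asymmetric closed and open candidates in the protein, varying bridges and terminal protonation and including the hydroxide form. Calculate their pre-edges by TD-DFT, apply one calibration against known complexes, and allow at least 10% area error. A gross mismatch counts against that candidate alone. If both topologies match, we need other observables.

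Opening separates the irons, so compare distances with EXAFS. Expect about 2.8–3.0 Å for closed cores and at least 3.2 Å for open ones, confirming these ranges with your models. Errors of about 0.2 Å make borderline values indecisive.

Unequal sites give asymmetric closed cores widely different isomer shifts. Simulate each iron's Mössbauer lines at δ ± ΔEQ/2, using its calculated shift δ, good to about 0.1 mm/s, and the experimental quadrupole splitting ΔEQ. One narrow doublet argues against those cores. Check its position too, since symmetric closed cores also have equivalent irons.

Finally, compare pre-edge shapes and intensity-weighted energies, Σ(intensity × energy)/Σ(intensity), though most energies will be similar. Compare vibrations and oxygen isotope shifts with Raman data, reporting any misfit. Choose the candidate that best satisfies pre-edge, distance and Mössbauer data jointly.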